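Dear Ines,

An unchanged cysteine signal seems to say that free cysteine hasn't changed. Yet when extracts are treated with a capping reagent, the reagent also pulls in cysteine that was reversibly bound to pyruvate. The free pool can shrink considerably while the reading stays where it was.

Something similar troubles people who purify respiratory complex I from yeast. A second enzyme can come along and oxidise the same substrate, so an inactive mutant seems to work, and an enzyme-free blank reveals nothing. Both assays have a second source of signal that hides how far the first has fallen. Now to your experiment.

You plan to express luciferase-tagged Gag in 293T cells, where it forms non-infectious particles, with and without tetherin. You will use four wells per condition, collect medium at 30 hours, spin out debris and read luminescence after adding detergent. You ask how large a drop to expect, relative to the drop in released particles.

I suspect a smaller one. Luciferase glows whether or not it left the cell in a particle. Any soluble tagged protein is your second enzyme, and tetherin probably won't retain it. You could then dismiss strong restriction as modest. The enzymologists can switch to a selective substrate, but your two sources carry the same enzyme, so separate them physically.

For HIV-1 p24, most antigen remaining under restriction may be outside particles, and a five- to eightfold change in medium can accompany about twenty- to fortyfold in pellets. Not every lab sees this, and those figures can't be transferred to your reporter. Keep an aliquot of each medium, spin equal volumes for three hours at 23,000 g, and read all fractions in matched buffer. Check that the signals sum to the input. If a smaller share pellets with tetherin, report the pellet ratio, adjusted for cellular expression. Meanwhile, read the drop in whole medium as a probable underestimate.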